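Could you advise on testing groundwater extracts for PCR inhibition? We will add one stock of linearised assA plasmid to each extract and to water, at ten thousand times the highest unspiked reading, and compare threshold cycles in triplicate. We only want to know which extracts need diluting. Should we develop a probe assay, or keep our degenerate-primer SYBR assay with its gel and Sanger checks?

Most people would worry about the plasmid's exact concentration, but one stock goes into every tube, so that error cancels.

More interesting is that you recognise a product from mixed DNA largely by size. Unlike things of equal size get added together, which matters when the unwanted ones supply an appreciable share of the signal. In native assA counts they can, despite a correct band and Sanger read. Such counts may be inflated, and need deep sequencing and comparison with clean wells.

Your extracts may yield unrelated products too. However, the unspiked reading already includes them, and it amounts to at most 0.01% of your spike. That cannot noticeably move a threshold cycle, whereas a twofold change corresponds to about one cycle. Keep the SYBR assay, compare each spiked extract with spiked water, and dilute those that come up late.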